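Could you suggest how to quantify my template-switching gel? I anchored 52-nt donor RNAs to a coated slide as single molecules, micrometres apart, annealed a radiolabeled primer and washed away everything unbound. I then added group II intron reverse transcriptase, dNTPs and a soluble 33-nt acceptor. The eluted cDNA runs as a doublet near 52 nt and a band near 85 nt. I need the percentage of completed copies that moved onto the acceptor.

Use the band intensities directly. Length becomes misleading when the enzyme can jump to a second donor, or when free primer can start at a template end. Your donors are anchored far beyond one another's reach and unbound primer is gone, so the acceptor is the only new template available.

Subtract background, measure the whole doublet as U and the 85-nt band as S, and calculate 100 × S / (U + S). Leave out unextended primer and incomplete copies. With the label in the primer, no length correction is needed.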